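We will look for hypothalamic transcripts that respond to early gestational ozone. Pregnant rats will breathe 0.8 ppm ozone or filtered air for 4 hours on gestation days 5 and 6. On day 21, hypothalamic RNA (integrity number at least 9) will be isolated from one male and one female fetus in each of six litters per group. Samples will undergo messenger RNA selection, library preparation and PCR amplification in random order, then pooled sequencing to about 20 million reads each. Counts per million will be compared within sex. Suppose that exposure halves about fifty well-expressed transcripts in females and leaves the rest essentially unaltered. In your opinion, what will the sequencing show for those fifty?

A transcript's counts per million reflect its share of the library, so the question is whether a true halving survives preparation, normalization and sampling.

Messenger RNA selection and PCR favour some sequences over others, which could in principle distort expression. However, each transcript is compared with itself across samples, so biases from length and base composition largely cancel. Uniformly intact RNA limits differences in capture, while random processing order and pooled sequencing keep technical effects from tracking exposure. Erasing the change would require a twofold bias specific to these transcripts in exposed females, and nothing in the procedure suggests one.

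Normalization could also shrink the effect, because lowering some transcripts raises the share of all the others. If the fifty each average roughly 100 counts per million, together they make up 0.5% of the library, and halving them inflates all values by about 0.25%. Even if they made up 10%, the measured ratio would be about 0.53 instead of 0.50. This is too small to alter the reading.

Sampling noise is similarly modest. At 20 million reads, such a transcript falls from roughly 2,000 reads to 1,000, with counting error of about 2% to 3%. Variation between litters will matter more. Assuming roughly 20% variation, six independent females per group give a standard error near 0.17 on the log2 scale, against an effect of one full unit.

The fifty should therefore show about half the counts per million in ozone-exposed females that they show in filtered-air females, with log2 fold changes clustered around −1 and most individual ratios roughly between 0.4 and 0.6. Most should remain significant after false discovery correction, although a few unusually variable ones may be missed. The remaining transcripts should centre on no change, as should the same fifty in males if the response is confined to females.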